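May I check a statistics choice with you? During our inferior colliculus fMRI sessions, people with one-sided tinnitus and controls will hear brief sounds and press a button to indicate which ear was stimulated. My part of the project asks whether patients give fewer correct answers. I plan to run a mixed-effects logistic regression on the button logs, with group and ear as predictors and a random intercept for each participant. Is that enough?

Yes, that suits your question. Additional analyses are called for when the outcome is a response extracted from the colliculus, because a tinnitus group difference can then depend on how the structure is outlined and its voxels are chosen. Your outcome comes from button presses, so neither choice can affect it, and a second outline would add nothing.

Decide beforehand how to score missed responses and make the usual checks of model fit. Then run your regression and report the group odds ratio with its confidence interval.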